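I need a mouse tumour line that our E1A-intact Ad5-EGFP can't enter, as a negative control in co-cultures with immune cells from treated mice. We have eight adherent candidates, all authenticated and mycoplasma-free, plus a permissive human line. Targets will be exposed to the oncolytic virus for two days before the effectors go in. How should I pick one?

Best answer: Contamination is the usual fear with immune co-cultures, but your testing covers that. The harder part is that you're certifying an absence. If your evidence depends on several later events, failure of any one will pass for failure of the first. Drug screeners get caught this way when stem-cell-derived heart cells turn on enlargement genes without visibly growing, possibly through immaturity.

If you simply took the darkest culture, you'd be trusting EGFP as they trust cell size. Your "uninfected" control might be infected, and you'd misread any immune attack on it as independent of entry.

Ad5 can stall after early expression in mouse tumour cells. Even with no EGFP, hexon or death, a line can make E1A, raise MHC I and CD80, and respond in vivo. So choose by E1A. Blot at 24 and 48 hours after doses up to 1,000 PFU per cell, including an immediately washed sample. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Shortlist a line only if E1A stays undetectable at the highest dose while your human line expresses it, and check directly for internalised particles before calling it resistant to entry, since infection can also stall before E1A is made.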